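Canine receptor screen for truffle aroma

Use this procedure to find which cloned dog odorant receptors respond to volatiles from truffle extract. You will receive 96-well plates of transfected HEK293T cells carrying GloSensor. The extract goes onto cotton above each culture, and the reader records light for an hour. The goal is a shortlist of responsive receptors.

1. Leave 50 µL of substrate-containing medium over the cells. Removing liquid to help the aroma through is counterproductive, and going down to 20 µL can cost around two thirds of the peak.
2. Give every well the same volume, including controls, because an underfilled well can resemble a poor receptor.
3. Subtract matching unstimulated traces before ranking peaks, since ratios flatter dim wells.
4. Before the first screen, try 10 µL increments around 50 µL, keeping the cotton clear of the liquid. The starting volume rests on few receptors, and yours may prefer more.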